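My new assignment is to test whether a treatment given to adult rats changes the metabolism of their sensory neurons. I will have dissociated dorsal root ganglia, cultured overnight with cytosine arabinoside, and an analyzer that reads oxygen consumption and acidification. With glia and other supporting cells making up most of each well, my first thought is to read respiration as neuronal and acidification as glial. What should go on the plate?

That division would risk throwing away a neuronal result. These cultures are about nine-tenths non-neuronal, but taking out the neurons leaves little acidification, just as it leaves little respiration. If the neurons' size is what lies behind this, counting nuclei was always going to mislead me. I need to measure the other cells directly.

I will wash a few wells several times with medium shortly after plating, which lifts off most neurons. Both treated and control animals need such wells, in case the treatment acts on glia. The next day I will read washed and mixed wells on one plate, then stain for NeuN and DAPI.

For each readout, my rough non-neuronal share is the washed rate per non-neuronal cell, times the non-neuronal count in a mixed well, over the mixed rate. I will also normalize to total nuclei and check that the groups have similar neuron fractions.

If that share could explain the treatment effect, I will report mixed-culture data. If it cannot, I will keep the preparation and treat both readouts as mainly neuronal.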